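The standard *Listeria* typing PCR is meant to tell you an isolate's serotype from a few marker genes. For common clones it works well. Among less familiar strains, some have gained or lost those genes while keeping their surface antigens, and are wrongly counted as serotype 1/2b.

Notice that the bands are real. What fails is the assumption that only one thing produces them.

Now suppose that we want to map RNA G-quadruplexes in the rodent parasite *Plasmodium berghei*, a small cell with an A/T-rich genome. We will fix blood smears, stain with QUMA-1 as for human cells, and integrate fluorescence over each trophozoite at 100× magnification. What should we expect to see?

Again we are taking an identifier beyond the cases that earned it our trust, where other things may give the same readout. The dye is our band pattern, RNA our true 1/2b, and DNA the possible impostor. I would expect bright nuclei and an overestimate of RNA, but for this species that is only a suspicion.

My reason is that in fixed *P. falciparum*, much QUMA-1 staining is nuclear and DNase-sensitive, and only some is RNase-sensitive. Whole-parasite brightness therefore cannot be called RNA without nuclease controls. Give permeabilised slides an hour at 37°C with DNase at about 0.12 U/µl, RNases A and T1, or buffer. Then add 1 µM QUMA-1, with DAPI to check digestion. A true RNA signal should survive DNase and disappear with RNase.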